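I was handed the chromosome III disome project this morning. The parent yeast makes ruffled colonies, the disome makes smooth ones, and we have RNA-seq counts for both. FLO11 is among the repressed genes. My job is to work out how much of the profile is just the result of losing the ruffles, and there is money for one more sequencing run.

My first thought is flo11Δ, but that deletion disturbs many genes, even its upstream regulators. It could match my disome simply because both lack Flo11, while losing ruffles might do very little.

So I need smoothness with FLO11 still on. I'll build two cis3Δ isolates and check both properties, as they may not hold in our background. Then I'll sequence parent, disome and both deletions together and compare fold changes against the parent. The quietest smooth mutant sets my estimate for shape. Anything shared only with flo11Δ stays out of that estimate.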